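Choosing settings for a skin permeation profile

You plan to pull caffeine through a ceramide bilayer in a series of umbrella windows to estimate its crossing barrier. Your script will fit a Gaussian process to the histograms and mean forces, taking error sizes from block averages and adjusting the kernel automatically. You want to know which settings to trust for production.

Fixing noise from block averages is customary, but it can make a learned length scale collapse. For nonaarginine at a bilayer, this raises profile error about sixfold, which is a reason to check your caffeine system. Fit once with fixed noise and once with two unknown noise levels, one for histograms and one for forces, sampled alongside the kernel parameters. Change nothing else. Compare the length scales, and compare both curves with a well-sampled weighted histogram profile. Use inferred noise unless the fits agree and neither length scale falls far below the window spacing.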